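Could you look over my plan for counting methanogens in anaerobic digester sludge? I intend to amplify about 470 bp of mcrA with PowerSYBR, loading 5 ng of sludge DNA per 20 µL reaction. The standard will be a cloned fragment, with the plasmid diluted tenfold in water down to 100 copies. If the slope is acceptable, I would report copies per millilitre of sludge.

Your standards contain almost no DNA, while your sludge wells contain nanograms. With long amplicons in PowerSYBR, DNA-poor wells amplify less efficiently, which inflates estimates for DNA-rich samples even when the slope looks fine. Non-target carrier DNA largely closes that efficiency gap and reduces the overestimate. Make sure your primers do not match pUC19, then add it to the whole master mix at 0.05 ng/µL final. That is 1 ng per reaction, for standards, sludge samples and blanks alike.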